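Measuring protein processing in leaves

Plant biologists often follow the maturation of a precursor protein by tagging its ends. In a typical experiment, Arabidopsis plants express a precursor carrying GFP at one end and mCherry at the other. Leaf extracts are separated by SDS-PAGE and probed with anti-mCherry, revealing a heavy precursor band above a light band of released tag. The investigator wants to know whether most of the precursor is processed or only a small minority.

Concluding that processing is rare could be badly wrong. Free mCherry can give far less blot signal per molecule than its precursor, lowering estimates fivefold or more. Evidence on how widely this occurs is limited, so test your own system. Blot equal amounts of fully processed and unprocessed standards, and divide the first signal by the second to obtain k. With product signal P and precursor signal U, the processed fraction is P/(P + kU). Without standards, treat the raw ratio as a possible large underestimate until both an anti-GFP blot and a transfer-free assay support it.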